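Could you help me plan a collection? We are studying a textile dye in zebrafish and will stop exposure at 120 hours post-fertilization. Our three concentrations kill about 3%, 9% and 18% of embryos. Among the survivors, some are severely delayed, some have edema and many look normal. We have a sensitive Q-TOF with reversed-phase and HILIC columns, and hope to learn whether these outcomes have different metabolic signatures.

Make each sample a single larva with its own phenotype record. Pooling would average your three outcomes together, and ten larvae may yield no more filtered features than one.

1. Test that locally, because findings elsewhere are inconsistent. Compare one, two and ten larvae, and pool only if singles clearly sacrifice coverage or essential metabolites.
2. Expose about 16 embryos per concentration in individual wells, alongside same-clutch vehicle controls. Score and freeze survivors separately, choosing 8–12 per condition across the outcomes.
3. Freeze-dry, bead-mill in 500 µL of 80% isopropanol and centrifuge. Inject 20 µL for reversed-phase and 4 µL for HILIC, in both polarities.
4. Prepare a reference from spare controls at one larva equivalent. Run five aliquots, blanks and a 50–200% dilution series per batch.
5. Require a reference median at least 2.5 times the blank median, a positive dilution slope with R² above 0.64, reference relative standard deviation below 60%, and detection in at least 80% of dilution and biological samples. Expect most raw features to go.
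6. Divide by the batch reference median, then the clutch control median, and color a principal component plot by outcome.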